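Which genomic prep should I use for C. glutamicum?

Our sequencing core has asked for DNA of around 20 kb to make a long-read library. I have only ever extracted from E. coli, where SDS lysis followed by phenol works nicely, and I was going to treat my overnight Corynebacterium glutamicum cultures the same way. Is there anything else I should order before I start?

Order Zymolyase 100T. This bacterium can withstand long detergent treatments, and falling back on beads risks cutting the DNA to 2–8 kb. Although Zymolyase is marketed for yeast, it is a mixture containing protease as well as glucanase, so the absence of yeast glucan does not rule it out. Don't assume a purified glucanase will do.

Spin down 25 ml of saturated LB culture at 4,000 × g for 5 minutes. Take up the cells in 2 ml containing 30 units of Zymolyase, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Give them half an hour at 50°C, which is meant to favor the protease, and three hours at 37°C with occasional gentle mixing. The liquid should thicken.

Follow with phenol:chloroform:isoamyl alcohol and an isopropanol precipitation, without vortexing. Look for about 20 kb on a pulsed-field gel.

Evidence for the recipe is thin, and the protease's role is an inference. An enzyme-free control will show whether Zymolyase helps your strain.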